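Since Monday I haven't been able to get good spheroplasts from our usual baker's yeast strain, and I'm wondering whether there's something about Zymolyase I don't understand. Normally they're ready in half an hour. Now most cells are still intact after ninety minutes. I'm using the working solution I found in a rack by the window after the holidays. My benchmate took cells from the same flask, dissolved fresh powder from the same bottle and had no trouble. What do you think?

Your working solution has almost certainly lost its activity. Your benchmate's result with the same cells and the same powder clears both the culture and the bottle, so discard that tube and make a fresh one.

Zymolyase keeps well as a dry powder in the fridge, but is much less stable once dissolved. Over a holiday at room temperature, perhaps warmed by the sun, the enzymes can denature, be digested by the proteases in the preparation, or be spoiled by microbial growth. The solution can look perfectly normal afterwards, and adding more or incubating longer won't give you reproducible results.

Make it up at your usual concentration, or at 10 mg/ml in buffered 1 M sorbitol at about pH 7.5. Mix gently, and resuspend it before pipetting, because it often doesn't dissolve completely. Keep the day's supply on ice and freeze the rest at minus 20°C in dated, single-use aliquots.

If you want confirmation, split one batch of cells between the old and fresh solutions, using your own buffer, and incubate at 30°C. At 0, 15 and 30 minutes, dilute a sample tenfold into water or 1% SDS and read the OD600. Spheroplasts burst, so a good digest loses about 80% or more of its starting reading. This is more reliable than judging their shape in sorbitol, where they can still look intact.

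If fresh enzyme also fails in your hands, borrow your benchmate's buffer, since that is the main remaining difference. The likeliest culprit there is old DTT or mercaptoethanol, which is needed to loosen the outer wall, so replace it and check the pH. With fresh enzyme, though, I'd expect you to be back to half an hour.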